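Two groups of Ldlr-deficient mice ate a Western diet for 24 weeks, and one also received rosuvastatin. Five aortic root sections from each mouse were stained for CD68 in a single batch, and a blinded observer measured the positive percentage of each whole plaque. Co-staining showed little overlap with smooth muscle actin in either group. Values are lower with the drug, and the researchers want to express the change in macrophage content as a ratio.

Begin with how stained area arises. Let M be the proportion of plaque occupied by macrophages, and let f be the share of them that the antibody labels. The measured signal is approximately S = f × M. Dividing one group by the other gives:

M(treated)/M(control) ≈ [S(treated)/S(control)] × [f(control)/f(treated)].

The last factor matters when the stain picks out a subset whose share differs between groups. That happens with Mac-2 (galectin-3), for which f drops with plaque progression and climbs under statins. A broader marker is then needed to obtain the total.

These sections, however, were stained for CD68, which is that broader marker. It labels macrophages whether or not they express galectin-3, so the last factor can be taken as one:

M(treated)/M(control) ≈ S(treated)/S(control).

The ordinary analysis is therefore right. Average the five sections for each mouse, divide the treated group's mean by the control mean, and give a confidence interval with the mouse as the unit. Report this as the change in macrophage content measured by CD68-positive area. No correction or restaining is required.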